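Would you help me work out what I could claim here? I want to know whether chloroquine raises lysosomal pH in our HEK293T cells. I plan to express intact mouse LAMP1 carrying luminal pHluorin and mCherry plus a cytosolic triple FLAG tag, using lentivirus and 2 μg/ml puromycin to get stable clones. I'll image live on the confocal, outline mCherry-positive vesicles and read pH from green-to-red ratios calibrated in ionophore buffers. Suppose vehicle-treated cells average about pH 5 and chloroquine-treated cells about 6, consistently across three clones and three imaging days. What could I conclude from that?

Your ratio reports the pH around the luminal fluorophores, so the first thing I would consider is whether the red vesicles really are lysosomes. Overexpressed LAMP1 can spill onto the cell surface or into earlier compartments, and a cytosolic tag sits close to its sorting signal. For that to explain your result, though, much of the scored signal would have to come from elsewhere. The Golgi and early endosomes rest at roughly pH 6 to 6.7, and the ER and cell surface are near neutral, so a population averaging 5 cannot be dominated by them. You have also kept LAMP1 intact, including its targeting tail. Some late endosomes will be included, as with any LAMP1 marker.

Chloroquine also swells these vesicles and could change which ones you outline. Taking a ratio largely cancels changes in size and sensor content, however, and producing a full unit of apparent shift through selection alone would require a major redistribution of the reporter. Alkalinization is much more likely, because chloroquine is a weak base that enters acidic compartments and takes up protons there.

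Finally, pHluorin is dim around pH 5, which makes your baseline less precise than your treated value. That could alter the size of the shift by a few tenths of a unit, roughly speaking, but it would not reverse the direction. Moving from 5 to 6 should give a clear increase in green signal, and your ionophore calibration accounts for the nonlinear response.

You could conclude that chloroquine, at the dose and exposure time you used, raises the pH of LAMP1-positive lysosomes and late endosomes in your HEK293T cells by about one unit, from approximately 5 to approximately 6. That is roughly a tenfold fall in free proton concentration. Colocalization with chased dextran would support the compartment assignment, but your claim is reasonable as it stands.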